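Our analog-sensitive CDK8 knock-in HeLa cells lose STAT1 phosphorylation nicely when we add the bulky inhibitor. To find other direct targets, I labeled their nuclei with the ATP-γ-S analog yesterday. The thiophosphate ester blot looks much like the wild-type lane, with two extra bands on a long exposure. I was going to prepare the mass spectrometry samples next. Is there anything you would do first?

Yes, I would give those cells more analog-sensitive CDK8. An allele can work perfectly for inhibition while labeling too faintly for mapping, and your blot suggests that you would miss real targets. Introduce a tagged copy into the knock-in, verify higher protein levels, and pull it down to confirm cyclin C binding. This fix has little evidence across kinases, so repeat the blot and proceed once specific labeling clearly rises. Then look for known substrates in the spectra, and check new hits by inhibiting the original line, because surplus enzyme can label inappropriate proteins.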